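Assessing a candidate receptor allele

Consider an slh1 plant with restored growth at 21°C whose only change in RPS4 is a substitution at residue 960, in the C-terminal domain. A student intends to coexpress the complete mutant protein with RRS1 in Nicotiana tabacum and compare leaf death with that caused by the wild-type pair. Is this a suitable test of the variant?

It is. Extra care is needed for substitutions in the TIR domain, where A38V and L101F leave the full-length pair able to kill tobacco cells but stop the isolated domain from doing so. Such candidates also need testing in residues 1–250. Residue 960, however, lies far beyond that fragment, which would simply be wild type.

The student should therefore proceed with the complete protein, coexpressing it with RRS1-SLH1 and, separately, with RRS1-R plus AvrRps4 or PopP2. Accumulation is checked by immunoblot after two days, and death is scored against the wild-type control after three.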